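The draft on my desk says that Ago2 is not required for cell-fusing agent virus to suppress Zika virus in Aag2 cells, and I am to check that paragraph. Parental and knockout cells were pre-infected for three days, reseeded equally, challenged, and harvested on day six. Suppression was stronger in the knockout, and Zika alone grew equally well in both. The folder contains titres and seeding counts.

I cannot approve "not required" yet. Without Ago2, the first virus may be killing the cells, which would lower Zika titres even if true exclusion had vanished. Seeding counts miss later deaths, and Zika-only wells lack the suspected cause.

I will request microscopy and MTT through day six with the first virus alone, calculating 100 × infected / mock signal per line. Only comparable health would support our claim. Meanwhile, I will write: "Cell damage is the leading untested explanation for the stronger suppression, and the role of Ago2 remains unresolved."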